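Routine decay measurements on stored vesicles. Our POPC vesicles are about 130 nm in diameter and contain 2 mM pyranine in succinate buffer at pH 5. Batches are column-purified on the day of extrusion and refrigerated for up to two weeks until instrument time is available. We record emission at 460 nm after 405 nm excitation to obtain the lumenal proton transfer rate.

The wait after purification is the detail that matters. Any dye that escapes during storage pulls the result toward the bulk value of 9 ns⁻¹. That looks believable for a roomy lumen, yet trapped pyranine can react about half as fast, probably because it interacts with the bilayer.

1. Repeat the gel filtration just before acquisition, so that the signal comes from enclosed dye.
2. Record free dye and a never-filtered aliquot at the same buffer and pH. Both should decay distinctly faster than the fresh eluate, which checks the separation.
3. Seed the fit at 5 ns⁻¹, or 200 ps, with bounds of 2 and 12 ns⁻¹. The seed is not well established, so your data must decide.
4. Use the initial decay and include the instrument response, because recombination shapes the later signal.
5. Investigate leakage and column performance if you obtain 9 ns⁻¹, since contamination mimics a bulk-like interior.
6. Report an effective trapped-dye rate. Attributing it to binding requires checks such as anisotropy and varied loading or salt, while measuring surface transfer requires a lipid-anchored dye.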